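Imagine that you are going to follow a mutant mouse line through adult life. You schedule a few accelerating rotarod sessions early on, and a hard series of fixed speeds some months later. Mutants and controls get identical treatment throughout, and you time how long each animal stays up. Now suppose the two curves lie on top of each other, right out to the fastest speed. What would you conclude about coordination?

Most of you want to say that it's normal, because the comparison was fair. But a fair comparison can still be an insensitive one.

Take Pgc1α SINE knockouts on C57BL/6J. Animals with rotarod experience match equally practised controls at every speed of a demanding fixed-speed test. They still match beyond a year of age. Yet put those older mice on an unfamiliar rod that keeps changing direction, and they are impaired.

Perhaps learned skill carries them through the familiar tasks. That remains unproven, since differences between cohorts in age, site or handling could also produce the normal result. We also can't assume that every line behaves this way, so for your mutant, treat what follows as the place to begin.

Set the rod to 10 rpm and reverse it about every 15 seconds. Give each mouse two trials of up to 5 minutes. At about the same age, repeat the familiar protocol, so you can see whether the tasks disagree. Publish any null with the training history, and hold back the word "normal" until your mice have passed something both hard and new.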